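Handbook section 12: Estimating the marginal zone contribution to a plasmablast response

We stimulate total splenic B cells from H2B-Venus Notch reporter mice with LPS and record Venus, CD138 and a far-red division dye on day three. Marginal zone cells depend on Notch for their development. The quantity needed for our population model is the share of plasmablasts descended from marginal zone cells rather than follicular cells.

1. Establish ancestry independently. Sort the two subsets from congenically distinct reporter mice and remix them at their natural ratio. Counting bright plasmablasts as marginal zone progeny would miss the dim descendants.
2. Record starting histograms, splitting bimodal ones at the valley. Report percent dim and the bright median. Expect about half of marginal zone cells to be dim despite high Hes1. These appear the more primed to differentiate, so missing them matters.
3. Compare Venus-low fractions across CD138 bins within one division peak. Expect more dim cells at higher CD138, which means that multiplying by 2^n for n divisions cannot rescue a brightness-based assignment.
4. Calculate the share as plasmablasts carrying the marginal zone donor's marker divided by all plasmablasts. This count includes cells regardless of Venus.
5. If the model needs a reporter loss term, grow bright and dim founders separately. Compare background-subtracted fluorescence with the starting value divided by 2^n, using only predictions above background. Measure this locally, because the evidence comes from correlations in one mouse line and accelerated loss remains unproven.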